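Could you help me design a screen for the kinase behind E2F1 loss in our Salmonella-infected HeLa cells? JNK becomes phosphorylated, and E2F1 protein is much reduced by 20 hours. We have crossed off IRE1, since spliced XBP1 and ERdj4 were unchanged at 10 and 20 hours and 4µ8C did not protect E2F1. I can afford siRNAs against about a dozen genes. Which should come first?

Put IRE1 first, because neither observation excludes it. Its kinase arm reaches JNK through TRAF2, and 4µ8C blocks only the RNase. Spliced XBP1, and therefore ERdj4 induction, also needs the ligase RTCB, which can decline during infection. I would do the following before buying the full panel.

1. Prepare infected and mock lysates with phosphatase inhibitors at 1, 4, 8 and 20 hours. Starting at 10 could miss the strongest signal.
2. Quantify Ser724-phosphorylated IRE1 over total IRE1 by immunoblot, then divide each infected value by its matching mock. A repeatable increase beyond replicate scatter counts as activation, even with flat splicing.
3. Follow RTCB protein and splicing alongside. Low RTCB would suggest an explanation, although proving it takes a rescue.
4. Compare two independent IRE1 siRNAs, KIRA6 (0.5 µM) and 4µ8C (25 µM), reading phospho/total JNK and E2F1. The knockdowns also verify your band.

Protection by knockdown and KIRA6, but not 4µ8C, points to kinase signalling. KIRA6 alone is inconclusive because it also suppresses the RNase and hits other targets. Results differ among labs, so let this pilot decide whether IRE1 stays.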